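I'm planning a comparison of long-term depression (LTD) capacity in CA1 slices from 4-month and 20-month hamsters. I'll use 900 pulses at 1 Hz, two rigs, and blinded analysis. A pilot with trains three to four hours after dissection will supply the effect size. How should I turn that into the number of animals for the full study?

Before calculating, consider that your effect size will come from one early look at groups that may move at different speeds. A gap measured that way includes whatever the slower group has yet to make up. In cattle diagnostics, slow sulfide-producing Campylobacter isolates are called nonproducers at three days, although most declare themselves by five. Testing more isolates on day three would only repeat the error.

Your old hamsters could likewise give an inflated deficit, leading to a small study that confidently confirms a delay as a loss.

In rat CA1, 1 Hz LTD takes hours after slicing to reach full size, and aged slices get there later, so a time-matched deficit can largely vanish. Whether hamsters do this needs checking. Extend the pilot to include trains at 5–7 hours and beyond, and find where both ages plateau. Take your between-animal variance from that window, power for the smallest difference that matters, and budget about two slices per rig daily if 5–7 hours holds.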